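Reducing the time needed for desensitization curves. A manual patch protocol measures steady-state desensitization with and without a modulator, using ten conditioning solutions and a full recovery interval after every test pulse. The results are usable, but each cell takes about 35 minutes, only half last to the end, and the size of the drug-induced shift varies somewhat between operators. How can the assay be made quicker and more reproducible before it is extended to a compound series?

Cut the ten conditioning solutions to five or six, and shorten recovery to what measurements justify. Use one that produces no desensitization, one near maximum, and three or four spanning the control and shifted midpoints. Refit existing data using only those points to check that the shift survives.

Measure onset and recovery with and without modulator. Onset is often slowest at low to intermediate concentrations, so avoid trimming conditioning blindly. If conditioning reaches the same equilibrium regardless of starting state, full recovery after every pulse is unnecessary. You can then step through solutions with brief test pulses, checking a fully recovered reference before and after each curve. Validate this against the original protocol in about six cells, aiming for 15 to 20 minutes.

Operator differences most likely reflect timing, rundown or solution exchange. Automate the valves, share solution batches, and fix the outlet position and delay after break-in. Use one analysis script, include time-matched vehicle controls, and agree on acceptance criteria, such as reference responses within 15 to 20%. Have each operator test the same reference modulator before starting the series.

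For the compounds, screen at one conditioning level near the control midpoint, plus a nondesensitizing level to reveal direct block or potentiation. Reserve curves for the interesting ones, rechecking their kinetics. If survival remains limiting, record one curve per cell with interleaved controls, accepting that you will need more cells.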